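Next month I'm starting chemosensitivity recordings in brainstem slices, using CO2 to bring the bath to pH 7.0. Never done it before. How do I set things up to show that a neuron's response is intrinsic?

I would record the same neuron's CO2 response before and during synaptic blockade, then confirm it with a second isolation method.

Use ACSF with 26 mM bicarbonate, which gives about pH 7.4 with 5% CO2 and 7.0 with roughly 12 to 15%. Match oxygen between mixtures, for example 80% with nitrogen making up the balance. Perfuse at 2 to 3 mL/min and a steady 32 to 34 °C through gas-tight tubing. Measure pH in the chamber, since CO2 escapes readily, especially through silicone.

Start with cell-attached or perforated patch recordings, because whole-cell dialysis can wash out chemosensitivity. Record five minutes of baseline, five of high CO2 and at least ten of recovery. Repeat in 10 µM NBQX, 50 µM D-AP5, 10 µM gabazine and 1 µM strychnine, confirming in a few whole-cell recordings that synaptic currents disappear. Buy pure D-AP5, since the L-isomer in DL-AP5 potentiates the acid-sensing channel ASIC1a near pH 7.0 and could inflate the response. Blockers can shift baseline firing, so in current clamp, restore a similar rate before comparing. Give other cells two challenges without drugs to check for rundown.

A surviving response is independent of fast transmission, but could still come from peptides, serotonin or glial ATP. Follow up with about 0.2 mM calcium and 5 to 10 mM magnesium to suppress evoked release, or look for depolarization in 0.5 to 1 µM TTX. Low calcium lets you keep measuring firing but alters excitability and acid-sensing channels, so TTX is usually easier to interpret. Test ATP signaling with 50 to 100 µM PPADS, especially near the ventral surface, and gap junctions with 100 µM carbenoxolone, bearing in mind its off-target effects. The strongest confirmation is a response in acutely dissociated neurons.

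Define a responder beforehand, commonly as a reversible firing change of at least 20%, and fill cells with biocytin to confirm their location. Spend your first day without a slice, timing the chamber's pH change, and use an agar bridge to keep the reference stable.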